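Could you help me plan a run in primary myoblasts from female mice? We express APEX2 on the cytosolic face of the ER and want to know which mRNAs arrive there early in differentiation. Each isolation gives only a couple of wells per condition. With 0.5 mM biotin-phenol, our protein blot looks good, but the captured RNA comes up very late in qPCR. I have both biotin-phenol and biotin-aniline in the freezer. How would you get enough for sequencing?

The change that matters most is moving to 5 mM biotin-aniline. Your present dose suits proteins but limits RNA recovery. Biotin-phenol at 5 mM would give the strongest blot, yet it also captures substantially more RNA from the wrong places. Biotin-aniline keeps its specificity at that concentration.

1. Check the enzyme's localization by imaging. If you rebuild the construct, L242F can give up to about twice the RNA, but it is slightly more cytoplasmic, so image it again.
2. Set up pilot wells with 0.5 and 5 mM biotin-aniline in medium for 30 minutes at 37°C. Include no-peroxide controls.
3. Add hydrogen peroxide to 1 mM for 10 seconds.
4. Quench with three washes containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox.
5. Extract RNA at once. The probe alone should barely affect viability, but the full reaction is toxic. Treat with DNase, save some input and capture the rest on streptavidin.
6. Run RT-qPCR on equal cDNA fractions. Percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). To get k, divide the input RNA mass reverse transcribed by the mass used for pulldown, then by the fraction of eluate reverse transcribed.
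7. Divide recovery of an ER-associated message, such as Hspa5, by recovery of nuclear Xist. Adopt 5 mM if yield climbs while this ratio holds.
8. Sequence your samples beside an identically labeled cytosolic APEX2 control. Choose the enrichment threshold by ROC analysis of known ER-associated and cytosolic mRNAs.
9. Verify new hits by single-molecule FISH.

Please keep the pilot even though cells are scarce. Support for this dose comes from HEK293T cells and is most direct for L242F, so your gain may differ, and 5 mM is not a proven optimum. More RNA also won't necessarily mean a longer transcript list.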